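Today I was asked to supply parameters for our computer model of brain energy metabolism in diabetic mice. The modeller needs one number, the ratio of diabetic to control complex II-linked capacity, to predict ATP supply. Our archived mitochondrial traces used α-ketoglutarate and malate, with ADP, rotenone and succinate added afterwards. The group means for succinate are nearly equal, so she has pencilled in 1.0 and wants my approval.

I cannot approve that yet. Even with rotenone present, α-ketoglutarate can hold succinate respiration down, probably through oxaloacetate inhibition of complex II. That could flatten a real gap of roughly a fifth, and the model would inherit the error. Rescaling will not help, because the groups may be inhibited unequally. I will request new runs with 10 mM glutamate and 2 mM malate replacing the starting substrates, then divide the diabetic succinate plateau by the control plateau. Evidence for masking is limited, so running both backgrounds per preparation will show whether it affects ours.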